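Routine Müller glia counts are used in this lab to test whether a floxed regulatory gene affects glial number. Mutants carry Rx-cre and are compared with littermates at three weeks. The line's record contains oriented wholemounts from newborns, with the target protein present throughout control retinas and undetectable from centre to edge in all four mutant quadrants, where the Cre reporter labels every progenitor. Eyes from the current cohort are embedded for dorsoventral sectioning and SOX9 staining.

The standard dorsoventral cut has one weakness in Rx-cre animals, which is that it misses nasal retina. Where deletion is complete only nasally, that plane includes unrecombined cells and understates the loss, so nasotemporal sections and separate nasal counts are needed. This line's wholemounts show complete deletion in every quadrant, and the standard cut is therefore appropriate.

1. Section the blocks as they are embedded. Turning them would gain nothing, because dorsal and ventral tissue is as thoroughly deleted as nasal tissue.
2. Retain sections at or beside the optic nerve head, which provides a common landmark across animals.
3. Image equivalent dorsal and ventral fields in mutants and littermates, so that normal differences in density are not mistaken for a phenotype.
4. Count SOX9-positive nuclei in the inner nuclear layer, and check any reduction with another Müller marker, since cells can lose a marker without disappearing.
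5. Average the fields within each mouse and compare genotypes directly. No allowance for escaped cells is needed, because deletion here is uniform.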